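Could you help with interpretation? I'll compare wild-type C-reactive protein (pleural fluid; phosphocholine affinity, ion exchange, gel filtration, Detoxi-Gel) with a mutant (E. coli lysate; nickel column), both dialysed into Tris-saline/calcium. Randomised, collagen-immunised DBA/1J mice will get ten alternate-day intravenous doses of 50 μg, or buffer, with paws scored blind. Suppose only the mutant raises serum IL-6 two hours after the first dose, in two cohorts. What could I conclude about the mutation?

A nickel column captures a His-tagged protein, but it does not reliably separate it from the abundant lipopolysaccharide in an E. coli lysate. Dialysis helps little, because this endotoxin forms large aggregates and associates with proteins. Your wild-type CRP comes from human fluid and passes through three purification steps plus an endotoxin-removal resin. The two preparations are therefore likely to carry very different endotoxin loads.

Could the difference be large enough to matter? As a rough illustration, contamination of just 0.1% by mass would deliver 50 ng per dose, or about 500 endotoxin units. That is plausible after a single nickel step and enough to raise mouse IL-6, which peaks around two hours after intravenous endotoxin. Contamination predicts both the group that responded and the timing.

You could therefore conclude that the mutant preparation induces IL-6, but you could not attribute that to the mutation. A second cohort would reproduce the contamination effect, and randomisation, blinding and buffer controls cannot separate it from the protein. The paw scores would be confounded too, since repeated endotoxin can aggravate collagen-induced arthritis or induce tolerance.

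Before dosing, make wild-type and mutant CRP in the same host, preferably mammalian cells, with the same tag, purification and endotoxin removal. Confirm that both are pentamers, since bacterial expression may also alter assembly. Measure endotoxin in the final preparations with spike-recovery controls, aiming for matched levels of roughly 0.1 unit per dose or less. Then run a short IL-6 pilot, including buffer containing the same residual endotoxin. If only the clean mutant still raises IL-6, you would have good grounds to attribute the response to the mutation.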